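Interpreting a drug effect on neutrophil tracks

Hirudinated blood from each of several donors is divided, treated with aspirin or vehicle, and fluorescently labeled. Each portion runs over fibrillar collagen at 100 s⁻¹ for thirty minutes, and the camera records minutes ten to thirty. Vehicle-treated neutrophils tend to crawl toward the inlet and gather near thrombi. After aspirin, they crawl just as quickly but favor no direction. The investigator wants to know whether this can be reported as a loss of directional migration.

It can, provided the difference holds across donors. Loss of direction is misleading when blood has been replaced with buffer, or the pump stopped, before filming. Even healthy neutrophils then slow and lose their upstream preference, probably because the guiding signal depends on continued thrombus growth. Here the entire recording falls within the thirty minutes of blood perfusion, at a suitable shear rate, and the vehicle samples show the expected bias. The ordinary paired analysis applies.

First inspect tracks and speed distributions to exclude rolling cells. For crawling cells, calculate speed and the angle of each step to the flow. Outline the thrombi at successive times and measure from each cell center to the nearest edge. Compare these distances with those of equally many random tracks, matched in length and speed and started at random positions in the same field. Then compare aspirin with vehicle, treating each donor as one pair.

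Unchanged speed does not weaken the conclusion, because cells can move normally without guidance. The experiment does not, however, identify the attractant.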